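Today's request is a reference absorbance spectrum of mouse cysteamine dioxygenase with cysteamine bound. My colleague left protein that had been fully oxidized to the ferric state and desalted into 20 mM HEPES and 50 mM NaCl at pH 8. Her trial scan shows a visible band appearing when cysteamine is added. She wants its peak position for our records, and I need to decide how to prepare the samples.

Does the buffer need changing? It would if I were after the fastest cysteamine turnover by ferrous mouse ADO. There, 55% glycerol lifts kcat/KM around sevenfold, apparently by encouraging the substrate to bind through both its amine and its thiolate, so plain buffer leaves much of the activity unused.

This protein is ferric, though, and all she wants is its band position. The ferric cysteamine complex is not the form that responds to glycerol, so I have no reason to add any. The existing buffer will do.

I will blank the instrument with that buffer, scan the protein alone, and add fresh cysteamine in small portions until the band stops growing. I will scan promptly, since thiols can reduce ferric iron, and run cysteamine without protein as a control. After correcting for dilution and background, I will read off the maximum and repeat with a second aliquot. The record will give the peak, buffer, temperature and cysteamine concentration, and will identify the sample as the ferric complex.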